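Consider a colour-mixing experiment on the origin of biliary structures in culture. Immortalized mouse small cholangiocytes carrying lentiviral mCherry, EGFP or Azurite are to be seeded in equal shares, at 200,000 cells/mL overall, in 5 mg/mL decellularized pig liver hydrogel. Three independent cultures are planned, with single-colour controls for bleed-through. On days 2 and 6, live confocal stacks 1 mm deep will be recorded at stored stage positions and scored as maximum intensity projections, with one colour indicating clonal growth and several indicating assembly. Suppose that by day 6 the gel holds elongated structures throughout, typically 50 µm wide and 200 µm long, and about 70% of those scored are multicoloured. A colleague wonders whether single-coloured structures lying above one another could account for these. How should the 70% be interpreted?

A projection discards depth, so the question is how crowded the flattened image will be. A 1 mm stack contains about 200 seeded cells per mm², and each structure covers roughly 0.01 mm². If just a quarter of those cells grew into purely clonal structures, their footprints would add up to half the field. Most would cross another, and two thirds of overlapping pairs would differ in colour. Overlap alone could therefore give a figure near 70%, and single-colour controls would not reveal it.

The 70% cannot be taken as evidence of assembly. Rescore the original stacks in three dimensions, counting a structure as multicoloured only where different colours join within one continuous body.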